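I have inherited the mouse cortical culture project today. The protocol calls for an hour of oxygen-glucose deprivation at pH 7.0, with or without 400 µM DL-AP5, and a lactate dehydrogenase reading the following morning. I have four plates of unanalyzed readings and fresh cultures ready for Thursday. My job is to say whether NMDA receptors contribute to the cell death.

These plates cannot rule NMDA receptors out. Near pH 7.0, L-AP5 in the racemate directly potentiates the acid-sensing channel ASIC1a, as glutamate does. That might hide protection, although such cancellation is unproven. On Thursday I will use 50 µM pure D-AP5.

Even clean blockers can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. I will therefore measure glutamate and run vehicle and D-AP5 at matched pH, each with and without the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL. Protection seen only with the inhibitor would suggest a masked NMDA contribution.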